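Dear student,

When is a reaction really over? Mouse blood seems safely finished with once it is drawn and chilled. But over a couple of hours its arginine can largely give way to ornithine, probably through the enzyme arginase, so that the analysis describes the tube more than the mouse.

Or take two proteins joined by a disulfide bond. You cap their free thiols and unfold them for a gel, yet most of the linkage may go missing. A hidden cysteine probably escapes capping and cuts the bond. The chemistry differs, but in each case change continues past the step meant to end it.

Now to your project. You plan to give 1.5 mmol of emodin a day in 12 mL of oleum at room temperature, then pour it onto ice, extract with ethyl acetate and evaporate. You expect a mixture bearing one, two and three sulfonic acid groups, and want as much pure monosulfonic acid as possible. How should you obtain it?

You also have an apparent ending that leaves reactants together, free to carry on. Your quench is their chilling or capping, your extra sulfonic acid groups are the vulnerable bonds, and traces of acid and water are presumably what breaks them. The first spectrum will make the reaction look less useful than it is, tempting you into a wasteful separation or a weaker reagent.

Those researchers want to preserve what they started with, whereas you should encourage its loss. How far that goes is a fact about emodin that no analogy supplies: its di- and trisulfonated products all become one monosulfonic acid within about three hours in acetonitrile/hexane at room temperature.

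Record a spectrum immediately, then stir the entire crude in those solvents. Don't neutralise or rigorously dry it first, since that could slow the conversion. Sample both layers and any solid after one and three hours. Once nothing polysulfonated remains, use silica with 10:1 ethyl acetate/ethanol, and expect a yield of roughly three quarters.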